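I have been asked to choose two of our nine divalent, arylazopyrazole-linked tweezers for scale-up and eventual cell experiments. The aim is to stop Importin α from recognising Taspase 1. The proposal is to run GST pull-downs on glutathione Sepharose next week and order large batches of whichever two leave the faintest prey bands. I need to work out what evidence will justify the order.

My shortlist depends on those bands meaning inhibition, and most tweezers in this family stick to the resin. I could easily throw away a good inhibitor over an unreadable lane. Before believing any lane, I need bait-free beads plus prey, with solvent or compound at assay concentration. Yellow that survives washing, or retention that changes with compound, voids that result.

I will rank by anisotropy in solution. I will mix 50 nM Cy5-labelled Taspase 1 loop with 20 µM tweezer first, since experience at the bench says a tight complex will not be displaced. Then I will titrate Importin α from a stock with matching peptide and tweezer, logging intensity so that I do not mistake quenching for competition. Quadratic fits will give me apparent KD divided by uninhibited KD. I need plateaus and confidence intervals, and unresolved candidates stay tied.

The loop may be easier to block than intact protein, and neither proves activity in cells. I will follow up the largest reproducible shifts and order the two that also inhibit full-length Taspase 1 binding without resin.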